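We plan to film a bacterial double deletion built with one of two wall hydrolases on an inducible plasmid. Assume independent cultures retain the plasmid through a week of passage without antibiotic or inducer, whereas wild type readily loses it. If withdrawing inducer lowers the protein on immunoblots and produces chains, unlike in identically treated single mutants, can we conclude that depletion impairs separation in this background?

Keeping a plasmid just because construction required it can mean overlooking a healthy null and studying a phenotype weakened by leaky expression. That happens when dependence is inferred from construction alone.

Your passage conditions supply separate evidence. The mutant holds on to a plasmid that the control easily sheds, which is exactly when depletion is appropriate. Your blots would show how much protein remains, and the single mutants control for the treatment. Go ahead, and on that result report that depleting this hydrolase impairs cell separation when its partner is absent.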